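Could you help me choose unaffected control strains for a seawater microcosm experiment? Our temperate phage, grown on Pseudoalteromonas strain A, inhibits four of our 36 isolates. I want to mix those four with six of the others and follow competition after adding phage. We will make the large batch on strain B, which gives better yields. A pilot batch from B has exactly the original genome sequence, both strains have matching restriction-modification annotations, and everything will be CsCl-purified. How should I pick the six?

You screened phage made by A, but will dose with phage made by B. That switch can move a spot range severalfold, even from roughly a tenth of a panel to most of it. Your controls could then be inhibited directly, and you would mistake their decline for competition.

Your checks do not exclude this. Host-dependent methylation, the suspected cause, survives purification and escapes ordinary sequencing, while annotations do not reveal enzyme activity.

1. Grow the plaque-purified phage separately on A and B, labelling each stock with its producer.

2. Before choosing controls, spot both stocks on all 36 isolates, side by side, at equal titre and in triplicate. Score clear, turbid and absent zones. This step matters most.

3. Calculate Dice similarity, 2c/(a+b), where a and b count the isolates each stock inhibits and c counts those shared. Low values mean the old screen transfers poorly.

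4. If you must budget first, use other phages grown on A and B to estimate the shift. Otherwise, allow for severalfold change either way. Evidence for large shifts covers few hosts, and yours may show none.

5. If the stocks differ, retest after gradient purification to exclude soluble inhibitors. Sequence both, looking for mutations and contaminating host prophages.

6. Plate dilutions on inhibited isolates, since strong spots can clear without replication. Calculate efficiency of plating as the titre on each isolate divided by that stock's titre on A.

7. Passage each stock through the other producer. A pattern that follows the latest host indicates a reversible, non-genetic effect. Compare native DNA modifications before attributing it to methylation.

Choose six isolates unaffected by the B-grown stock, preferably ones known to lack the receptor. Confirm all six, and your four targets, against the actual batch going into the microcosms.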